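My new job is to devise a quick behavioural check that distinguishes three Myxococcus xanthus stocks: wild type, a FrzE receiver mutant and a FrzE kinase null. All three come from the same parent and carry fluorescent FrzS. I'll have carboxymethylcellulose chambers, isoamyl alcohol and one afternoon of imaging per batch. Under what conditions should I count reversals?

Background differences would normally be the first concern, but the shared parent takes care of those.

I need to think harder about using a switching rate to separate a pathway missing its off control from one missing its engine. They sound like opposites. But an unrestrained switch can seize up when pushed hard, leaving both equally quiet.

Here the receiver supplies the off control and the alcohol supplies the push. If I chose 0.15% to collect events quickly, both mutants would barely reverse. I might discard a perfectly good receiver stock as a mislabelled null.

The signature I want is therefore the inversion itself: more reversals than wild type under weak stimulation, and almost none under strong stimulation, probably from surplus signal. I'll titrate all three stocks once, from zero through the plateau, looking closely around 0.075% for our crossover. Then I'll keep one dose on each side, likely 0.03 and 0.15%, and count reversals confirmed by FrzS pole switches. To establish what the quiet state means, I'll also delete the amplifier FrzZ from the receiver mutant. Turning the signal down this way should restore moderate reversals at the higher dose.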